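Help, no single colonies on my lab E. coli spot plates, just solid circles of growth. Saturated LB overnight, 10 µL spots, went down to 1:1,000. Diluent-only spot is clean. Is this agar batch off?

Your agar is almost certainly fine, and you just need to dilute further. A saturated LB overnight holds a few billion cells per mL, so 10 µL at 1:1,000 still delivers tens of thousands, which grow into a solid circle. The clean diluent spot also argues against contamination.

For the next run:

- Take tenfold dilutions down to 10⁻⁸, for example 20 µL into 180 µL of PBS or saline, mixing well and changing tips at each step.
- Spot 10 µL of 10⁻⁴ through 10⁻⁸ in triplicate on well-dried plates, and let the drops soak in before inverting.
- Count spots with about 3 to 30 colonies, most likely at 10⁻⁶ or 10⁻⁷. Read them early the next morning, or grow at 30 °C, so the colonies stay separate.

To get CFU per mL, multiply the mean count by 100 and by the dilution factor. For example, 20 colonies at 10⁻⁶ means 2 × 10⁹ CFU per mL. If you only need single colonies to pick, streaking a loopful is quicker.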